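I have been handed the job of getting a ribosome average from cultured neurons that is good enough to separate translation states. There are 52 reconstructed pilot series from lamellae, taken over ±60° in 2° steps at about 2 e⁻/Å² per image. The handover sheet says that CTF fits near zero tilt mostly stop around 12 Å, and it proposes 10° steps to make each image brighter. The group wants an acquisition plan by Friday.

A plan that simply adopted the brighter images would mistake better scores for better resolution. Across roughly 1–9 e⁻/Å², untilted lamella images gain fit confidence with dose, yet their fits end in about the same place. We would also pay for 10° steps with poorer alignment, template matching and averages.

The variable I need is local thickness. Fit resolution follows it, plausibly because the top and bottom of a thick lamella differ enough in defocus to smear the outer rings.

First, I will find the image in each pilot series that is at zero tilt to the lamella plane, allowing for the milling angle. Its score and fitted resolution go in separate columns.

Second, I will measure thickness at that spot in the tomogram and plot fitted resolution against it.

Third, I will read off the thickness where fits reach the resolution we need, and make that the limit for milling and for picking positions. This is the main recommendation for Friday. Until the plot exists, I can pencil in 180 nm as a ceiling for averaging, without claiming it is a CTF threshold.

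Fourth, I will confirm that the first new lamellae really are thinner and that their fits go further. Any dose comparison must use equally thick areas.

The increment is a separate decision. With n = 120/increment + 1, steps of 3° give 41 images, so a total of 123 e⁻/Å² allows 3 e⁻/Å² each. Finer steps help patch tracking, whereas per-particle tilt refinement seems to benefit from more dose per image, and 3° is a good compromise for ribosomes.

I won't promise a particular gain. The thickness link is a correlation from one cell type, so our own plot must supply the estimate for neurons, and it won't tell me how high tilts behave.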